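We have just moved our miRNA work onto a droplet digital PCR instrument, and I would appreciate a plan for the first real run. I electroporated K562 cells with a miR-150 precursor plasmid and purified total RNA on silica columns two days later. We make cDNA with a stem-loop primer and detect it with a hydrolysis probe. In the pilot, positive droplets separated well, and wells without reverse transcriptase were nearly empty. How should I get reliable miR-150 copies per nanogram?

Remove the plasmid before you count anything. It passes through RNA columns, and its precursor sequence can yield a product that your probe recognizes. Most of that product arises only with reverse transcriptase present, so your empty control wells cannot exclude it. Partitioning happens afterward and will count it along with real cDNA.

1. Digest 5 µg RNA in 20 µL containing 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor for an hour at 37°C. Carry a second aliquot along without DNase.
2. Bring EDTA to 5 mM, heat at 75°C for 10 minutes and chill.
3. Requantify both, and reverse transcribe 10 ng of each in 15 µL.
4. Divide miR-150 copies by reference miRNA copies. The mock ratio divided by the digested ratio estimates the inflation.
5. Process plasmid alone, with and without DNase, to confirm that digestion removes its signal.

Report copies from digested RNA. The published evidence covers few assays, so let your own pairs establish the size of the error.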